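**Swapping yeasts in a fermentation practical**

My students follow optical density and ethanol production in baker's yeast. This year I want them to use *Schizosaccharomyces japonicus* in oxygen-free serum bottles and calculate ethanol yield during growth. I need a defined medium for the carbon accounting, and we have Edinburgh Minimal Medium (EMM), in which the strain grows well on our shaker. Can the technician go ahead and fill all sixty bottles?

Have a few filled for a rehearsal first. The yeast grows anaerobically with no sterol supplement, and in EMM at 37 °C it can nearly keep pace with aerated cultures. For reasons nobody has established, though, EMM does not seem to work in every lab, and your shaker cannot settle the question.

Grow an anaerobic EMM starter to the end of exponential phase, transfer it without admitting air, and follow that second bottle at the class temperature. The starter dilutes the air-made lipids that permit a few divisions regardless. Run aerobic EMM and anaerobic yeast extract with supplements (YES) alongside. If only anaerobic EMM fails, change medium. Also include *S. pombe*, which should soon stop growing if your bottles exclude oxygen.

YES is a tested replacement, but it is rich. The tested defined one is yeast nitrogen base without amino acids, containing 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Include everything, even for a prototroph.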